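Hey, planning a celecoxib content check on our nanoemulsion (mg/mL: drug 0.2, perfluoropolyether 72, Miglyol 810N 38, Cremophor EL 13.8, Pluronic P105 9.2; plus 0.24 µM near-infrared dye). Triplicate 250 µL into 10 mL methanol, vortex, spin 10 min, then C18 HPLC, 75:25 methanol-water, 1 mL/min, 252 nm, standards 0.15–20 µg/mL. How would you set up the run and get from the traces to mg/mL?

Adding 250 µL to 10 mL gives about a 41-fold dilution, so I expect 4.9 µg/mL celecoxib, comfortably within the standards and far below its methanol solubility. The perfluoropolyether should spin down as roughly 10 µL of dense liquid holding negligible drug.

Could the excipients inflate the peak? After dilution I have roughly 930 µg/mL Miglyol, 340 µg/mL Cremophor and 220 µg/mL Pluronic, but none has a strong chromophore at 252 nm. Miglyol is retained far longer than celecoxib, and the surfactants spread their weak absorbance over many species, so even a 5% contribution under the peak seems unlikely. The dye is about 6 nM against 13 µM drug, which is negligible. Retained oil amounts to only about 19 µg per 20 µL injection, so a strong organic wash after the sequence should suffice.

I'd equilibrate the column, then run a methanol blank, six or seven standards in methanol, drug-free emulsion if available, the three supernatants and a closing 5 µg/mL check. I'd inject the same 10–20 µL throughout and let the first standard set the run time, expecting elution at roughly 4–8 minutes on a 150 mm column. After fitting area against concentration, I'd calculate each extract's µg/mL as (area − intercept)/slope and multiply by 0.041 to get emulsion mg/mL, or by 0.040 if made up to 10 mL total. An extract at 4.88 µg/mL then corresponds to 0.200 mg/mL with your dilution, and I'd report the triplicate mean and standard deviation.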